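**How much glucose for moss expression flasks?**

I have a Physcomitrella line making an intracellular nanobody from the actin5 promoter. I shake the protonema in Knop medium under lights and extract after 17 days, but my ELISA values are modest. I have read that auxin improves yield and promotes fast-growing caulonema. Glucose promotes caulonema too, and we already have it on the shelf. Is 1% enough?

**Best answer**

Leave the glucose out. In illuminated moss using actin5, 1% glucose or sucrose can cost you most of your product over two to three weeks, and glucose is unlikely to repay you with extra growth. Sugar and auxin both induce caulonema, but they push production in opposite directions.

Instead, grow sugar-free triplicates with and without 10 µM 1-naphthaleneacetic acid. Sample through day 17 and compare nanobody per gram multiplied by harvested fresh weight. The sugar evidence is narrow, so you can check your line with parallel glucose flasks followed until harvest.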